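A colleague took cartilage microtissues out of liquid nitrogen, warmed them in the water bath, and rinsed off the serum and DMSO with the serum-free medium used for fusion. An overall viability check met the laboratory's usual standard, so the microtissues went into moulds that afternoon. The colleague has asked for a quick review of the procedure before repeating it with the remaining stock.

The rinse needs changing. Losing protein so suddenly can kill surface cells, presumably by oncotic shock, while overall viability still passes. Expect weaker staining and glycosaminoglycan-poor seams that further culture may not repair.

Start another vial. Put its thawed 1 mL into 10 mL of warm, DMSO-free medium with 90% serum, clearing DMSO while protein remains high. Move through warm 50% and 10% serum, five minutes apiece, then wash and resuspend serum-free. This advice rests on early evidence, so compare both procedures by confocal live/dead imaging and, after fusion, Alcian blue staining.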